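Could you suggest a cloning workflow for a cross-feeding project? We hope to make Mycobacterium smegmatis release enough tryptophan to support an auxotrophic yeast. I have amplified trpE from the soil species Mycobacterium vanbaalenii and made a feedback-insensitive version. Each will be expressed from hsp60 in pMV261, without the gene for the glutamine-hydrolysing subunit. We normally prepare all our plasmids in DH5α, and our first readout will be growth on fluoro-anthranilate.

The hsp60 promoter works in E. coli too, so DH5α would have to tolerate your deregulated enzyme before you ever got a miniprep. You could obtain the parent construct easily and no correct mutant at all. Omitting the second subunit is no assurance of safety, and neither is rich broth.

Make M. smegmatis the first host for the mutant. Have competent cells ready, cut the vector with two different enzymes, ligate, and exchange the reaction into water. Pulse most of it in a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω. Plate everything after recovery, using kanamycin at 25 µg/mL, and wait three to five days.

Test colonies with one vector primer and one insert primer. Use PCR products for the confirming digest and for sequencing the promoter and full gene, then run your analogue assay without tryptophan.

Support for this precaution is sparse, and your allele may behave differently. You can find out by putting the leftover mutant ligation into DH5α alongside the parent ligation.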